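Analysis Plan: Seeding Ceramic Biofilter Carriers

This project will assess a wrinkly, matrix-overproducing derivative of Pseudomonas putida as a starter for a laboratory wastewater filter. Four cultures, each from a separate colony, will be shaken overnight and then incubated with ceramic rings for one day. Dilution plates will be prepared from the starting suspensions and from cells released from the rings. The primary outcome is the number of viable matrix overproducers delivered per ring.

Colonies recovered from a surface do not necessarily share the phenotype of the founding colony. When matrix is expensive, smooth variants can become common within an overnight culture and a day of attachment. Total CFU would then exaggerate the outcome.

We will therefore classify every colony from both starting suspensions and rings as wrinkly or smooth, using equally old parental colonies for comparison. Suspensions will be dispersed and examined for residual aggregates, which depress wrinkly counts. Representative smooth colonies will be restreaked to establish heritability.

Each class will be converted to CFU per ring by multiplying its count by the dilution factor and the ratio of recovered to plated volume. Every replicate will contribute wrinkly CFU, total CFU, and paired starting and final values of smooth / total. The pairs will indicate at which stage any shift occurred. Smooth colonies alone will not justify excluding a replicate as contaminated.

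A smooth minority of around a third is plausible for wspF-deficient P. fluorescens, but that estimate is weakly supported and may not transfer. Only our measured proportions will enter the calculations.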